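In HeLa cells, endogenous EXOSC10 is so concentrated in nucleoli that its laser damage stripes are hard to image. After 40 nM actinomycin D for 1 h, it shifts into the nucleoplasm and gives more prominent stripes than in untreated cells. This holds for BrdU-sensitized cells immunostained 30 min after 365 nm micro-irradiation. If you simply sensitize, irradiate and stain, you risk stripes too indistinct to score.

Release from nucleoli is the likely explanation for the improvement, although the drug could also enhance recruitment, for example by adding damage along the laser track. Stripes in pretreated cells therefore do not tell you how much recruitment occurs in untreated cells.

Treat with 40 nM actinomycin D for 1 h before irradiation, and co-stain for γH2AX to locate the damage. Keep the dose low. At 40 nM, the drug inhibits RNA polymerase I in preference to polymerase II, and inhibiting polymerase II impairs EXOSC10 recruitment. Fewer γH2AX stripes contain EXOSC10 after 8 µM actinomycin D for 1 h or 10 µM triptolide for 30 min than after the low dose. The best dose and the upper limit are uncertain, and 40 nM is not guaranteed to spare polymerase II entirely.

Reserve those stronger treatments for testing transcription dependence. A workable recipe is to give control cells vehicle plus 40 nM actinomycin D and score the percentage of γH2AX stripes containing EXOSC10 in 20–30 cells per preparation. Give triptolide-treated cells the low dose too, so that the pretreatment is matched.

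DIS3, the other nuclease of the nuclear RNA exosome, gives clear stripes without pretreatment, although polymerase II inhibitors also reduce its recruitment. The benefit is unproven for other nucleolar proteins, cell lines or imaging setups, so compare with vehicle before adopting it there. Include a drug-free control if you measure kinetics or repair, since the drug could alter either.

To check your own setup, irradiate one vehicle-treated dish and one pretreated dish, fix at 30 min, and image EXOSC10 and γH2AX with identical settings, including unirradiated neighbours. If vehicle stripes are already clear, skip the drug. Otherwise, use it in every condition whose EXOSC10 stripe counts you compare, provided it improves stripes without raising γH2AX. Try a lower dose if γH2AX rises or released EXOSC10 forms no stripes, and a slightly higher one only if EXOSC10 stays nucleolar.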